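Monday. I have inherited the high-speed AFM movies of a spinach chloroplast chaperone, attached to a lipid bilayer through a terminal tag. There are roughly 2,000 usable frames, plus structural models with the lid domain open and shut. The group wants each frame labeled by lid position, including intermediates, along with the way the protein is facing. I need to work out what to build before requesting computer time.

What does one frame actually record? Its lines are acquired in turn while the protein wobbles on its tag, so each catches a different pose. If I match static templates, the torn perimeter could outvote the lid, giving me spurious intermediates and tilts. Even knowing the tip and constraining tilt would leave that problem. My priority is therefore training data containing the wobble.

First I need structures. I'll launch molecular dynamics along the opening path and cluster toward RMSD under 2 Å within states and over 3 Å between them, retaining thousands of snapshots.

From these I'll make clean images at our pixel size, with random positions, plausible orientations, tip radii of 1–3 nm, and half-angles of 5–30°.

Each gets a twin built one line at a time, every line with its own Gaussian offset from the starting pose. I'll try standard deviations of 0.9 nm sideways, 2.5° in tilt, and 5° in-plane, limited to 1.2 nm, 5°, and 10°, plus 0–0.3 nm of white noise. Then I'll tune against our roughest frames. Frames calmer than the training set should be fine, whereas much rougher ones could leave about half my labels wrong.

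I'll request a few GPU-days for at least a million min–max-scaled images. The model will be a vision transformer that both classifies and denoises, with loss equal to cross-entropy plus 100 × mean squared error against the clean twin.

Real frames get their background zeroed and are centered, cropped, and classified. Orientation comes last, from fitting just that state's central structure to the denoised frame.

Experimental support is slim, so I'll test on distorted images from withheld trajectories and merge states that get mixed up. I'll also inspect denoised shapes, tilts, and attention on the lid, and compare populations with independent data. High entropy, −Σp ln p, will send me looking for unsampled conformations.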